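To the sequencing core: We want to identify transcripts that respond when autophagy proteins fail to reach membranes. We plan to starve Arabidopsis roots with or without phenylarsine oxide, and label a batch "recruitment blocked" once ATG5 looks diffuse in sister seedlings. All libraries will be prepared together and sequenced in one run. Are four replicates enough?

Sequencing batch effects are the usual concern, but your joint preparation and run cover that. Our question is about the label, which treats a missing signal as a missing event. When a signal has several prerequisites, any one can extinguish it. Heparin analysts overcall a blocking sulfate when an enzyme fails to cut, probably in part because it also cares about the adjacent sugar.

A punctum needs both membrane binding and enough clustering to be seen. More replicates could simply attach your transcripts more confidently to the wrong step.

With this drug, puncta disappear while ATG5 builds up in the membrane fraction and lipidated ATG8 falls, so the block probably follows recruitment. Before booking, fractionate roots at your exact dose and timing. Blot lysate, supernatant and pellet for ATG5 and ATG18, using PIP2;7 and UGPase to check separation. Assay ATG8 lipidation separately at about 30 minutes, and define your groups from those blots before we settle replication.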